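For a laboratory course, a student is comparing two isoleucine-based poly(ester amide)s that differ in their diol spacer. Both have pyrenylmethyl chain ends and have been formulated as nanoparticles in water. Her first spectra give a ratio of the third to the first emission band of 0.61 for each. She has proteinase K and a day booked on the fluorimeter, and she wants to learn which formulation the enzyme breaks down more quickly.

**Question 1. Does the starting value mean that the particles have already fallen apart?**

No. Although 0.61 resembles pyrene in water, it is normal for these intact particles. Polar backbone groups, absorbed water or labels at the surface may be responsible. Waiting for the ratio to drop would make her miss the real signal.

**Question 2. What change should she look for?**

She should expect an increase of roughly a tenth, to about 0.67–0.69. Exciting at 339 nm, she should calculate R = I(387 nm)/I(376 nm), subtract the intact value and compare with enzyme-free samples at the same temperature. Few polymers have been characterized, so she should confirm the direction beforehand using 2 mM NaOH for 24 hours at 37 °C.

**Question 3. Can one evening measurement identify the faster formulation?**

It cannot, because R may peak and partly subside, passing through the same value twice. She needs readings every few minutes initially, then regularly until they level off. The earlier maximum identifies the faster formulation, but degradation is still unfinished at that point.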